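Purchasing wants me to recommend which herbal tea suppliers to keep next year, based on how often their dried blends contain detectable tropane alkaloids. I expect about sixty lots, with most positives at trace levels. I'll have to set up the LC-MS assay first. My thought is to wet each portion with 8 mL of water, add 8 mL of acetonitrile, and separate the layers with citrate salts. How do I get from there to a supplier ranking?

What stands out is the one-to-one mix of water and acetonitrile on dry tea under citrate buffering. Spiked tropane alkaloids give smaller peaks that way than in an extraction with acetonitrile only, and a 30-minute shake doesn't make up the difference. My ranking counts detections, so weaker signal could make a supplier with frequent trace contamination look clean.

The extraction therefore has to be settled before I touch the sixty lots. I'll build it with no added water and run a wetted version alongside, changing nothing else. Blank tea fortified at the start will show me the overall signal from each, and fortified final extracts will let me separate preparation losses from suppression. I'll use uncorrected areas for that.

The suppliers' alkaloids will be inside bits of plant, and fortified blanks say nothing about release from there. I'll therefore split well-mixed, naturally contaminated tea between the two versions as well. Unless this comparison makes the case for wetting, I'll validate the dry version and rank every supplier against one common reporting threshold.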